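Dear student,

Slice open a chickpea root nodule, and a pink centre usually means that symbiotic bacteria live inside. Yet plants given the hormone cytokinin can grow uninfected swellings that also turn pink, through an unidentified pigment, so colour overcounts infection.

Fly geneticists face something similar with moody-GAL4, a tool for switching on genes in surface glia. In the early larval brain it reaches many deeper glia as well. In each case, a trusted label takes in strangers under particular conditions.

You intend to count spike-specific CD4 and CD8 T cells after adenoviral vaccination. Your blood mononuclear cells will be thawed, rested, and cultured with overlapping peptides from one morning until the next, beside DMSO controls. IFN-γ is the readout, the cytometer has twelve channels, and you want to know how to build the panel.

You too would be naming cells by one sign, and would inherit whatever else displays it. Your pink centre is IFN-γ, and your uninfected swellings are MAIT, γδ and NK cells. Within 24 hours, IFN-γ from true responders prompts them to make their own, and they can dominate the positive events, exaggerating vaccine memory.

The botanist can grow the impostors separately on uninoculated plants. Yours appear only alongside a real response, so DMSO wells cannot measure them. Nor will CD69 distinguish them, as they raise it too.

Spend your spare channels on TCRγδ, Vα7.2 and CD161. Gate live CD3+ singlets to lose NK cells, drop γδ cells and Vα7.2+CD161-high MAIT cells, and draw CD4 and CD8 gates afterwards. If you can't get those antibodies, harvest at about eight hours.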